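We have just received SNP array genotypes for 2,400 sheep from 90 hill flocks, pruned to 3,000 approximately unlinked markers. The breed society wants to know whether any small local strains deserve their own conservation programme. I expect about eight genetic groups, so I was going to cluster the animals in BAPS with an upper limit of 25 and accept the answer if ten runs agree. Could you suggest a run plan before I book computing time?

Every partition of flocks is also a partition of sheep, and BAPS scores both analytically on the same scale, provided the animals, markers and model are identical. That gives you a test that replication cannot. Your limit of 25 also forces a coarse starting partition, so all ten runs could overlook the same small, subtly different strains.

First cluster the flocks as units, ten times with a limit of 30, and save the highest log marginal likelihood. Then cluster individual sheep. If they score lower, that search has missed a better solution.

Book enough time for replicates at limits of 100, 300, 500 and 800, continuing until the score equals or passes the flock value and stops rising. Those limits are only lightly tested, so follow the scores. If your software accepts a starting partition, try the best flock solution too.

Take the highest scorer, compare membership between the routes, and check pedigrees before naming a strain, because one ram's offspring can form a cluster. Leave admixture until then, and report the limits and both scores.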